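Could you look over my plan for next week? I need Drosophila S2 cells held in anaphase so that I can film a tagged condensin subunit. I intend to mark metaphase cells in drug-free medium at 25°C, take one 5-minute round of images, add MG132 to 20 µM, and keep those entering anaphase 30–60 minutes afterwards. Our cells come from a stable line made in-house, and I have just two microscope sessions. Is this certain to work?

The fate of each S2 cell depends on the gap between dosing and anaphase onset. Those entering anaphase in your window arrest for hours, whereas dosing at onset lets cells exit, probably because inhibition builds too slowly. Yours is the right procedure to try first, though it cannot guarantee a useful yield from your line.

Follow it in full, and mark as many cells as you can revisit, because you will lose some to metaphase arrest. Use session one as a pilot with a vehicle dish, and plot every outcome against that gap. Look for chromatids remaining separated and condensed long after the controls exit. Go through each whole movie, as arrested cells often revert to something resembling metaphase.

If the earliest cells exit and later ones arrest in anaphase, you have your window. If you obtain only metaphase arrests, try dosing individual cells at onset. If nothing arrests, check for inactive drug or too low a dose. Keep the dose and inhibitor unchanged for the pilot, then collect your condensin movies in session two using the timing it supports.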